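Molecules that migrate together get counted as one. On western blots of brain, secreted amyloid precursor protein runs almost level with its full-length form. An antibody against a domain they share detects both, so calling the band "secreted" can overstate secretion.

Likewise, in milk treated with a cross-linking enzyme, chromatographic peaks for whey proteins can hold steady while those proteins dwindle, probably because linked products leave the column at the same time. In neither case does the expected position establish identity.

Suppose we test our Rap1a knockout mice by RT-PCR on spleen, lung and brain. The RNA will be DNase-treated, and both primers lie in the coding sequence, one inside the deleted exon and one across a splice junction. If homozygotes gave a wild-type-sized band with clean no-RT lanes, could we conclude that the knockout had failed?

That conclusion would rest on length, which related templates can share. The primers, like the antibody, recognise anything bearing their sites, and a second product can maintain the signal after the first has gone, as suspected in milk. Mouse Rap1a has two retrocopies, spliced messages reinserted into the genome, whose RNA yields full-sized products in true knockouts. They retain the junctions, and no-RT lanes test only for DNA. We could therefore discard a sound line unless we assign the band as follows.

1. Search the genome with the spliced mRNA, and align the intronless matches with Rap1a.
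2. Choose an enzyme that cuts only the parental amplicon.
3. Run cut and uncut products from both genotypes, with pure parental product to confirm complete digestion. Fragments should appear in wild types and vanish in knockouts.
4. Sequence several knockout clones and match each to its locus.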